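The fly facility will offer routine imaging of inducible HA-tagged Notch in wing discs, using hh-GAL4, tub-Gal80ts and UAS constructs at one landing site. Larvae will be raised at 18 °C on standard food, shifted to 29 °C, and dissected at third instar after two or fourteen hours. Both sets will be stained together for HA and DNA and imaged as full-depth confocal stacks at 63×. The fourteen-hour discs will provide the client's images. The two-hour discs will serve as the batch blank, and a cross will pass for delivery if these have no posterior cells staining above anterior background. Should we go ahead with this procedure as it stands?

The blank is meant to show that a cross makes no tagged Notch until it is induced, so the test is whether a perfectly tight cross would reliably pass.

Several possible problems can be set aside. Staining both sets together controls antibody variation, and the single landing site removes position effects between constructs. Endogenous Notch carries no HA, so it cannot contribute signal. Posterior peripodial cells can overlie anterior columnar cells, but full-depth stacks allow background to be read in the correct layer.

The remaining difficulty is that the blank has itself spent two hours at 29 °C. Gal80ts begins to lose its hold on GAL4 once the larvae warm, and GAL4 protein is already present in posterior cells. Strong expression usually takes six hours or more, which makes two hours look safe. However, transcribing and translating even a protein as large as Notch takes well under that time, so the delay reflects a gradual release of repression, with no guaranteed silent period. Whether HA becomes detectable by two hours depends on the construct, the warming rate and the staining sensitivity, and none of these has been established here.

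The pass rule makes that uncertainty matter. It fails a cross for any posterior cell above background, and imaging the whole depth at 63× is well suited to finding a few early responders. Such cells could represent either leakage at 18 °C or correct induction, and the two-hour discs cannot distinguish them. A clean result would be reassuring, but a positive one could discard a good cross, particularly one expressing a stable or rapidly accumulating protein.

The procedure therefore carries a real risk of rejecting sound crosses and should be changed before routine use. The blank should be third instar siblings kept at 18 °C until dissection, stained and imaged alongside the fourteen-hour discs, with the same pass rule applied to them.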